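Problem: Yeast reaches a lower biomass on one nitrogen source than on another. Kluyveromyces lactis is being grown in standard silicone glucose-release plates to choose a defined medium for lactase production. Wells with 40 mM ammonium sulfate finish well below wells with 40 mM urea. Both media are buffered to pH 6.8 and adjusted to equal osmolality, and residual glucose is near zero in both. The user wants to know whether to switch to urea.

Measure glucose delivery separately in each medium, without yeast, before choosing. Sample three separate wells per time point, correct for evaporation by weight, and fit mass = rate × time + intercept. Then compare biomass per milligram of glucose delivered.

Identical plates do not guarantee identical feeds. This much ammonium cuts the standard matrix's measurable output by about half, whereas urea leaves it unchanged, so urea's advantage may simply be extra carbon. Ammonia possibly converts glucose within the silicone. Whether yeast can consume the products is unknown, so treat small remaining yield differences cautiously.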